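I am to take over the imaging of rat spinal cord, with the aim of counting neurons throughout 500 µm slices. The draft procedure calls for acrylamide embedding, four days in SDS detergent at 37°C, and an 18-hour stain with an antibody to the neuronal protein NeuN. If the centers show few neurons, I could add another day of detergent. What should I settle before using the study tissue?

I could mistake unstained centers for missing neurons. In similarly prepared mouse cortex, NeuN staining is shallower after three days of SDS than after two. If rat cord behaves likewise, adding a day would deepen my undercount. Findings vary by lab, so I will clear matched slices for one, two, three and four days, then stain and image them identically. I will compare background-subtracted brightness and the depth where it halves. If four days is no worse, it stays. Otherwise, I will use the best shorter time that lets me image the center.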